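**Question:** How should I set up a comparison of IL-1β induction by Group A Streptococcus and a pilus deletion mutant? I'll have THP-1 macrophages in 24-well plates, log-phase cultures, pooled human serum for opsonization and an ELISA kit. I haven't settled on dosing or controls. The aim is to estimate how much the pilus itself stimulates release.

**Best answer:** Your two groups could differ in more than one way that raises the signal, and whichever has more of the unwanted influence will be overrated. Image matching offers an example. A program seeking a tissue patch on a slide can prefer the wrong spot, simply because a mixture of glass and tissue inflates its similarity score.

Here the unwanted influence is ingestion. If macrophages take in more mutant, as can happen especially after opsonization, you may underestimate the pilus or miss its effect. If they take in less, you may overestimate it.

Don't rely on equal multiplicity to deliver equal intracellular doses. Run several inocula of each strain, both opsonized and untreated, since opsonization can itself reduce IL-1β. Centrifuge briefly, allow 30 minutes, then give an hour of antibiotics shown to kill both strains. Wash, lyse and plate one set of wells, and keep another for later cytokine and counts. Compare release at matched intracellular loads. Because IL-1β doesn't always follow ingestion, ascribe a result to uptake only if that comparison, or a verified block in both strains, backs you up.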